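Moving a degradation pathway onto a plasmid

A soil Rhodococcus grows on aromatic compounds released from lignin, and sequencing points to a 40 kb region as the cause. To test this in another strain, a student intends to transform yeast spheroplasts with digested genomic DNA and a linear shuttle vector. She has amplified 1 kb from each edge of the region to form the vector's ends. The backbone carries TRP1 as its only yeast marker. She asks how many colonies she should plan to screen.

The screening burden depends mainly on the vector. As designed, it can close by end joining and still supply TRP1, so most colonies will probably be empty. She should keep her long arms and add selection against reclosure.

1. Assemble the plasmid in the order left arm, ADH1 promoter, unique restriction site, URA3, right arm. The arms must keep their chromosomal order and direction and lie on one fragment of the genomic digest.
2. Open the plasmid at that site, separating URA3 from its promoter.
3. Transform a ura3 trp1 host and plate without tryptophan on 1 mg/ml 5-fluoroorotic acid (5-FOA).

Rejoining the cut now restores URA3 expression, which is lethal on these plates. Recombination through both arms discards the cassette and lets the cell grow, even though the arms sit back from the DNA ends. They cannot go between promoter and gene, where only about 130 bp is tolerated.

Experience with this arrangement is too slight to predict a colony number. She should test the first survivors by PCR for both edges and the centre of the region.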